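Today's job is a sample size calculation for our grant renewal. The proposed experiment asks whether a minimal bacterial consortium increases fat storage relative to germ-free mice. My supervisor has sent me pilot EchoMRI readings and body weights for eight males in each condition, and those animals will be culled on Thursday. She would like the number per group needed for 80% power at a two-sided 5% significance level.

I need a difference and a standard deviation, and these scans could distort both. The swollen germ-free caecum gets partly logged as fat, by a different amount in each animal. That could narrow the gap and widen the spread, and extra mice would never cure the bias.

Could I use caecum-corrected body weights? The fat numbers would stay the same. Rescan after taking the caecum out? That creates its own error, even in ordinary mice.

So the grant's primary endpoint must be depot weight, and Thursday is my chance to get it. I'll weigh each mouse and remove and weigh its full caecum. A labmate, kept ignorant of condition and caecal size, will weigh interscapular brown, inguinal and visceral fat using agreed boundaries.

For each depot I'll start from n ≈ 16 × (SD/d)² per group, where d is the smallest difference in grams worth detecting, and add a margin because the pilot is small. The case against the scanner rests on little data, so I'll also plot its readings against our depot sums by condition.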